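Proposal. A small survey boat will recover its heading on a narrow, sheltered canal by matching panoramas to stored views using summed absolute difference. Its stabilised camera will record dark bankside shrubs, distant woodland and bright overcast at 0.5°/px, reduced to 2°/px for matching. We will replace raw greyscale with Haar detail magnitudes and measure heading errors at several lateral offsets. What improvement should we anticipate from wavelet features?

Review. The replacement has a side effect, in that evenly bright areas become zeros. Wherever those areas generate most of a matching cost, losing them can account for an apparent advance in feature extraction.

I suspect that your overcast is such an area. Raw matching would probably follow the shrubs' outlines against it, and these move quickly as the boat strays sideways. You may see an improvement and assign too much of it to wavelets. Its size can't be forecast, because the evidence concerns simulated vegetation without water.

In that setting, pixels with the sky zeroed can rise from roughly worst to rival edges and outdo wavelets at 1°/px. Make this your principal baseline. Choose a threshold from the histogram, inspect the mask for wrongly selected water or bank, zero the sky in both views, and verify that contrast is reduced. Also test at 0.5 and 1°/px, since downsampling may erase the fine woodland detail from which wavelets would benefit. Claim an improvement from wavelet features only if they beat the sky-adjusted images.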